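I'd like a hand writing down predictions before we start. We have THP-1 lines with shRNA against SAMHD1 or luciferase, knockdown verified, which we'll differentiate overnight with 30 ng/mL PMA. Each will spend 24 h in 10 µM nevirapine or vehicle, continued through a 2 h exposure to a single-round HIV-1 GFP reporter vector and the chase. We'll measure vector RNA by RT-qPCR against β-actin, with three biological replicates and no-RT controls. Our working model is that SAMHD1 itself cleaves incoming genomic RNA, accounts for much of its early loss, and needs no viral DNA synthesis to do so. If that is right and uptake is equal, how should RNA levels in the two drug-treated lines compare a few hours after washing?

The nevirapine is what makes this comparison informative. SAMHD1 also depletes dNTPs, so knocking it down speeds reverse transcription, during which RNase H destroys the genomic RNA. Without drug, that extra loss could mask any RNA spared from cleavage by SAMHD1. Could enough synthesis persist to blur the treated samples too? It is unlikely, because 10 µM is roughly a hundred times the usual inhibitory concentration for wild-type HIV-1, and the drug is present in both lines before, during and after exposure. With little RNA:DNA hybrid being made, RNase H has little to act on.

Your model therefore predicts that **the nevirapine-treated SAMHD1 knockdown cells will contain more vector RNA than the nevirapine-treated luciferase shRNA cells** a few hours after washing, normalized to β-actin. With equal uptake, the luciferase line should lose RNA faster, because its SAMHD1 can still cleave the genome without DNA synthesis. The knockdown line should retain a larger fraction, although residual SAMHD1 and other decay routes will still remove some.

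A gap may already be present at the wash, since cleavage can begin during the 2 h exposure, and it should widen early in the chase. The model does not fix an exact fold difference, but if SAMHD1 accounts for much of the loss, the separation should be clear. Similar decay in the two treated lines, measured with reasonable precision, would count against your model.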